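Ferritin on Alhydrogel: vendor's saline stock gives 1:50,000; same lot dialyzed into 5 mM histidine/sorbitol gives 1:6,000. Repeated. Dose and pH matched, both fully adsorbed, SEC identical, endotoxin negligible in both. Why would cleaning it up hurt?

My best bet is that removing the salt changed how ferritin sits on the gel. You dropped the ionic strength from about 150 mM to a few mM at most, since sorbitol contributes none, and low salt can weaken an alum vaccine even with the protein all bound. "Fully adsorbed" tells you nothing about binding strength or particle structure, and SEC only describes the protein before it meets the alum. I'd consider three causes, in this order:

- The gel flocculates differently. Salt screens the particles' charge and promotes clumping, which may affect uptake, though the link to potency is unproven. Settling also affects the dose that leaves the syringe. Compare the formulations under a microscope and measure ferritin in a mock injection. Even if they look alike, try restoring 140 to 150 mM NaCl in the final mixture, and resuspend before each animal.
- Binding became too tight. Acidic ferritin is attracted more strongly to positively charged Alhydrogel at low ionic strength, and dialysis also removes any traces of competing phosphate or citrate. Very tight adsorption can lower titers. Restore the NaCl, or pretreat the gel with about 2 to 5 mM phosphate, and recheck adsorption either way.
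- Dialysis removed something acting as an extra adjuvant. Candidates include loosely bound iron, a preservative or, for horse spleen ferritin, cadmium left from crystallization. Neither SEC nor an endotoxin test would flag these, so ask the vendor or compare metals by ICP-MS. The fix is to replace the contaminant with a defined stimulant.

The quickest bench check is to incubate both formulations in PBS with 10% serum at 37°C and measure released ferritin by ELISA or Western blot at 1, 4 and 24 hours. Slower release from the histidine version would support tight binding. Match the time since formulation, because binding often strengthens with age.

The deciding experiment has four groups: original stock, your dialyzed material, that material with NaCl restored before adsorption, and stock dialyzed against plain saline. If the last two both recover, salt is responsible and you can use histidine-saline. If both stay low, add back the stock's protein-free ultrafiltrate to test for a lost small molecule.

If you just need high titers, use the stock as supplied, or add 10 to 20 µg CpG per mouse dose to the dialyzed formulation.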